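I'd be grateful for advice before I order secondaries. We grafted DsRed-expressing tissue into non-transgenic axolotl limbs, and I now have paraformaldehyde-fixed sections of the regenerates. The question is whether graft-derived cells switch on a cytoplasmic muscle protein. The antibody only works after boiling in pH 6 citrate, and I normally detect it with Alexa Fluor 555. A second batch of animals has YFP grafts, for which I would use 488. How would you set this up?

Order a far-red secondary for both batches. Your proposed dyes each overlap the graft's own colour, 555 with DsRed and 488 with YFP, and you cannot count on boiling to remove either. In fixed fish retina, both proteins can endure retrieval that wipes out GFP, and adding lithium borohydride may not help. Grafted cells could thus appear to have become muscle purely through their reporter.

The evidence is limited, labs get different outcomes, and axolotl limb needs its own check. For each reporter, capture an unstained section before and after your exact retrieval, with the settings you will use for the antibody. Boil a section of an ungrafted, non-transgenic regenerate too, as your autofluorescence reference. Unless the graft fades to that level, keep antibodies out of its channel and use the remaining fluorescence to trace donor cells.

Then stain in far-red, with a neighbouring grafted section receiving no primary. Provided the antibody is validated, score a donor cell as expressing the muscle protein only when it shows far-red labelling that this control lacks.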